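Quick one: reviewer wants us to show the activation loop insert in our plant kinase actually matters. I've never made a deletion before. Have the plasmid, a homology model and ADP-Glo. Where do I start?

Start by aligning your kinase with several close relatives that lack the insert, then replace it with what they have at that position. Look between the DFG and APE motifs, keeping both intact along with any conserved phosphorylation sites. Use the model to check that the cut ends can meet, but trust the alignment more, since activation loops model poorly. Cut within the variable stretch and spare conserved residues at its edges, because losing one that positions the substrate can make the whole insert look essential.

I'd compare wild type, that deletion, a version with the insert replaced by a glycine/serine linker of similar length, and a dead control with the DFG aspartate changed to asparagine.

- Make the deletion by PCR around the plasmid, with primers pointing outward from either side of the insert. NEB's Q5 mutagenesis kit and NEBaseChanger primer tool cover this and the substitutions. Use 1 to 10 ng template and 25 cycles, do the kit's kinase, ligase and DpnI step, then transform and sequence the whole plasmid from three colonies. Ordering synthetic constructs is easier if you can wait a few weeks.
- Purify all four side by side, ideally three times. Compare them by gel and by thermal shift or size exclusion, because the reviewer will ask whether the mutant simply misfolded.
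- For ADP-Glo, start with 100 µM of the kit's ultrapure ATP, 10 mM MgCl2 and your usual substrate, or myelin basic protein at 0.1 to 0.2 mg/mL. Titrate enzyme for 30 minutes at room temperature and compare rates below about 20% ATP conversion. Include wells without enzyme and without substrate, since autophosphorylation and ATP hydrolysis also give signal.

If the deletion spares those edges and is folded but less active, the insert probably matters. Recovery with the linker points to length, while no recovery points to sequence. If you're unsure of the boundaries, shorten the deletion from each end separately to see whether one edge explains the loss. A Phos-tag gel will help show whether activation by phosphorylation is the affected step.

If the deletion is insoluble, try smaller cuts or alanine blocks. If it behaves like wild type, report that the insert is dispensable in this assay, and test any regulatory claim by complementing the mutant plant.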